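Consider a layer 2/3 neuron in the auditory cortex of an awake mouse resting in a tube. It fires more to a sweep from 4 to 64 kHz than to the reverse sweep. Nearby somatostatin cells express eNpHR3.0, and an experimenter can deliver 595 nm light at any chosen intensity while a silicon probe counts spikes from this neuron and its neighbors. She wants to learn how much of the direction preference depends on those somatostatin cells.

Let U and D be the upward and downward responses, and define selectivity as S = |U − D|/(U + D).

In a simplified model, U is fixed and D = F + R(1 − h). Here F is feedforward drive, R is recurrent drive, and h is the fraction of R removed by somatostatin cells. Suppressing a fraction q of that inhibition raises D by qhR, which lowers S while D remains below U.

This seems to favor maximizing q. However, R depends on a network that inhibition stabilizes. Excessive suppression can abolish sound responses and leave cortex irreversibly bursty. If normal R collapses, qhR approaches zero however important h was. A bright calibration series could do this before testing begins, and interleaved trials would share the altered R. The procedure follows from needing to raise q while preserving R.

1. The original state can only be measured beforehand, so record reference responses and confirm sustained spontaneous activity before any light.
2. Overshooting may be permanent, so approach from below. Give brief, dim pulses without sound, and stop increasing them at the first clear rise in firing. Use that intensity throughout.
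3. Brightness does not specify q, so judge suppression by spontaneous population firing, accepting 100 × (on − off)/off of 25–100%. A surface intensity of 1–3 mW/mm² may be enough.
4. Suppression must span the response, so illuminate interleaved trials from 500 ms before sound onset until 300 ms after offset. Include sweeps of 5–40 octaves/s.
5. Light also raises background firing, so subtract each condition's own 200 ms presound baseline, set negative responses to zero, and compare S. It is undefined if both responses vanish.
6. The comparison assumes the state survived, so check light-off rates, burstiness, and evoked responses before calibration, afterward, and at the end. A persistent shift calls for gentle repetition in an unexposed animal.

That check matters because the lasting change is unquantified, its masking effect is inferred, and bright-light results differ among laboratories. In intact cortex, expect a partial reduction in S, since suppression is incomplete and feedforward input may already be selective.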